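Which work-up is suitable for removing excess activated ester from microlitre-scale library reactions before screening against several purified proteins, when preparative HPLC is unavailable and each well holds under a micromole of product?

I'd use an amine scavenger resin, such as polymer-supported trisamine, because it takes the excess ester out of solution. Add 3 to 5 equivalents relative to starting ester, dilute to 50 to 100 µL with DMF so the beads swell, and shake for one to two hours. Spin through a filter plate and rinse once.

Check recovery by LC-MS on a few wells first, since prolonged contact can also capture electrophilic products.

If volumes are too small for resin, quench with a few equivalents of ethanolamine and dilute. The quenched reagent stays in the well, however, and any warhead it carries remains reactive. Either way, first test an identically treated amine-free blank against every protein. Hydroxylamine also quenches, but can cost some proteins their intact-mass signal even when close homologues tolerate it. Screen those unquenched if an unquenched blank leaves them mostly unmodified.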